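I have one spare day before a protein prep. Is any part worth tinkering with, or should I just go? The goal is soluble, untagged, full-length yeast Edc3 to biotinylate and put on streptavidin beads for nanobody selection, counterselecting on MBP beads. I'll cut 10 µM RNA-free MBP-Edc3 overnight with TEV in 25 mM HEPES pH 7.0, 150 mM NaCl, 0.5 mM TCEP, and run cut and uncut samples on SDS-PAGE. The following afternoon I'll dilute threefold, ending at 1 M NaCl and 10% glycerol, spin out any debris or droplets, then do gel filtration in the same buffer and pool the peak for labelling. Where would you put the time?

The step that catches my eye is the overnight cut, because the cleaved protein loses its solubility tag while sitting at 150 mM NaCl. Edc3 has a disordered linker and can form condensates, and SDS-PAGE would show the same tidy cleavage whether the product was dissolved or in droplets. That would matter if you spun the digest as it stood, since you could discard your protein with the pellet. You do dilute into salt and glycerol first, but that only rescues the protein if those conditions dissolve this particular condensate after most of a day. Nothing in the plan tests that, and leaving out RNA doesn't prevent contacts between proteins.

Reasoning takes me only as far as that doubt. What has been observed experimentally is that Edc3 droplets can form below 1 µM, well under your final 3.3 µM, and can survive salt and glycerol. Arginine can disperse them, especially when added early, though there is little evidence about recovery at preparative scale.

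I'd use the day to find an arginine concentration before cutting the batch. Set up small 10 µM digests containing 0, 100, 250, 500 and 750 mM pH-adjusted arginine, treating these as starting guesses, plus one following your protocol. After the overnight cut, run unspun samples beside spun supernatants. Take the lowest concentration that permits cleavage and keeps nearly all the Edc3 soluble, and maintain it through gel filtration. Choose a thiol-directed biotin label, because arginine would compete in NHS labelling.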